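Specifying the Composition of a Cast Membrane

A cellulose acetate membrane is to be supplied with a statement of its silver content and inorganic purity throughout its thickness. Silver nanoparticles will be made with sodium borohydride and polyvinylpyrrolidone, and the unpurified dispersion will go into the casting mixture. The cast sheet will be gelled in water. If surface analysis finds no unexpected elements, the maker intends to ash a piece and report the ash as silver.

A claim about the whole thickness requires analysis of a whole piece. Cellulose acetate membranes cast with such a dispersion and gelled in water show no detectable boron or sodium at the surface, but that leaves their interior composition undecided.

The concern is sodium borate, which forms from borohydride. In acetone-precipitated, polyvinylpyrrolidone-capped silver powder, it persists through repeated water and acetone washes and does not burn away. If some also stays inside the membrane, the ash will exaggerate the silver and the purity statement will be wrong. Ash therefore provides only an upper limit.

X-ray diffraction can identify crystalline borate as tincalconite or borax, but a blank result cannot exclude noncrystalline salt. Dry and weigh a full-thickness piece, then digest it completely by a nitric acid procedure suitable for polymers. Use boron-free vessels and include a reagent blank. Measure silver and boron by plasma emission spectroscopy. For each element, multiply the blank-corrected concentration by the digest volume and divide by the piece's mass. Put those two values on the specification.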